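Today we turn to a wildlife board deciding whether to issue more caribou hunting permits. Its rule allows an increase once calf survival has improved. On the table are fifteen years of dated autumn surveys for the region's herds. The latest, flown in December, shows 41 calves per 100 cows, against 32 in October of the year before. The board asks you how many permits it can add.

These ratios come from whichever animals observers find. Mothers may join conspicuous groups late, so ratios can rise through autumn despite calf deaths. That explanation is untested, but you cannot assume December understates the gain.

So model the archived ratios against calendar day and year, with random herd intercepts, separating growth from decline. Multiply the daily slope by the gap in calendar days, and subtract that from 41. Do it again at both confidence limits, allowing for sampling error. If no gain remains plausible, these surveys do not justify extra permits.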